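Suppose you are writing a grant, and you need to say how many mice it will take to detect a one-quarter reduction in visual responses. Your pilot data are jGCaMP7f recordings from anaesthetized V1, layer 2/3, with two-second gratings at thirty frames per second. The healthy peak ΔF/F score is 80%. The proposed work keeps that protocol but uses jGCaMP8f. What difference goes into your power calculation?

You want to say twenty percentage points, but plan on about eight. Here jGCaMP8f gives roughly 0.4 times the old peak, so healthy mice should score near 32%, and you take a quarter of that. Yes, it responds better to single spikes. So do 8m and 8s, whose factors are about 0.85 and 1.9. But thirty frames per second misses fleeting peaks, and fast decay probably limits build-up. Always convert using a matching stimulus and frame rate. These factors are rough, so measure the mean and spread in jGCaMP8f controls before fixing your numbers.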